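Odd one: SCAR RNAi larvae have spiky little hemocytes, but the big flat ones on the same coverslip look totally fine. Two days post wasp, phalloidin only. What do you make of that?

That's what I'd expect even with a good knockdown. Spiky plasmatocytes are the classic result of losing SCAR (WAVE) and its lamellipodia, and the big flat ones two days after wasp attack are almost certainly lamellocytes. They're already discs in circulation and keep their shape without much SCAR or Arp2/3, relying instead on the formin Frl, Rac2 and Cdc42.

Phalloidin alone can't show that they lost SCAR, though, so two other possibilities remain.

- The driver may be off in them, especially if it's Hml-Gal4, which fades during lamellocyte differentiation. For lamellocytes I'd use Tep4-Gal4, which is active in both progenitors and lamellocytes, though it largely spares plasmatocytes.

- They may retain enough SCAR protein from their precursors. That calls for earlier, stronger knockdown, using Tep4-Gal4, with UAS-Dicer-2 for a long hairpin and 29°C if needed.

The quickest way to separate these is to repeat with UAS-GFP in the cross and stain for SCAR alongside driver-only controls, using L1/Atilla to confirm identity. Include frl, Rac2 or Cdc42 RNAi as a positive control, which should make lamellocytes stellate. Little GFP with normal SCAR points to the driver, while bright GFP with persistent SCAR suggests leftover protein or weak RNAi. If SCAR is gone and shape is normal, that's the expected difference between the cell types, and you can confirm it with a second hairpin or Arp2/3 knockdown.

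Score encapsulation too, since a normal outline doesn't tell you whether they can wrap an egg.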